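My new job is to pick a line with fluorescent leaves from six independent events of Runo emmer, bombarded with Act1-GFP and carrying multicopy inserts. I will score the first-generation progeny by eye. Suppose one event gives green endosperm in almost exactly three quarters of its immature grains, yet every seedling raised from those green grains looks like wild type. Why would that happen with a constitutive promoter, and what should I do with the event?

The ratio was counted in endosperm, so it suggests one expressing locus in that tissue only. In this material most green grains give green seedlings, but an occasional event gives none, constitutive promoter or not. My dark seedlings are probably still carriers, since embryo and endosperm normally inherit the same inserts.

The reason has not been established. Rearranged copies and the different gene dosage of triploid endosperm might leave GFP active there and silent in the plant. It is also possible that a weak glow shows in bulky endosperm and escapes my eye in a small, greening seedling.

If the distinction matters, I can run PCR to confirm that the gene is there, then RT-PCR to separate silence from weak expression. Finding silence would still not tell me what caused it.

I need visibly fluorescent leaves, so I will set this event aside. From each of the other five I will germinate about 30 green grains, alongside some dark grains and wild type, and advance an event whose seedlings reliably fluoresce.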